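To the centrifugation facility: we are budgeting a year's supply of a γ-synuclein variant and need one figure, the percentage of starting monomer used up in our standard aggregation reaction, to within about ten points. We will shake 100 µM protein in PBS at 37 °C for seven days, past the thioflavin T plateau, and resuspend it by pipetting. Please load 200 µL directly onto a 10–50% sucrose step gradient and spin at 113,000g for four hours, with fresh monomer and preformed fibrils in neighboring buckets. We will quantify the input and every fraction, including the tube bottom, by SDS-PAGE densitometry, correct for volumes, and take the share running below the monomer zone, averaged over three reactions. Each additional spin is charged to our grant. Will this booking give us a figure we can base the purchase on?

The figure depends on whether the spin moves aggregates away from monomer while leaving monomer near the top. Too much sedimentation would carry free protein into the fractions counted as consumed. Taking a typical coefficient of about 1.3 S for monomeric synuclein, four hours at 113,000g gives roughly 2 mm of travel in water, and less in sucrose. Too little would leave aggregates in the loading zone, but even a short fibril, assumed to be 50 S, moves nearly forty times faster. The run lies comfortably between these failures. Large fibrils may pellet, which does no harm because the tube bottom is counted.

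Very small oligomers could remain with the monomer and be scored as unused. After seven days and a thioflavin T plateau, however, they would have to hold more than about a tenth of the protein to matter, and nothing stated suggests that. The plateau need not mean complete conversion, but remaining monomer is exactly what the gradient measures. Fibrils could also shed monomer once separated from it, although mature amyloid generally dissociates slowly relative to this run, and protein released well down the gradient would still count as aggregated.

Handling is the other plausible source of error. Clumps can make sampling uneven, but resuspension and three reactions address this, and direct loading avoids discarding any soluble material. Quantifying the input will expose substantial losses or aggregates that fail to enter the gel. The monomer and fibril controls will show where to draw the boundary, so a separate pelleting spin would add cost with little new information. Densitometry is adequate for a ten point tolerance, although the concentrated top and bottom fractions could saturate the stain.

The booking can be expected, with fairly high confidence, to give a figure good enough for the purchase. Proceed as planned without extra spins, including a dilution series of the input on the gels to keep readings within the linear range.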